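How can a working system give no response? Modest pressure gradients inhibit contractions in short rat lymph vessels but seldom in long ones, probably because shear is too low. Supplying arginine, the precursor of the relaxing signal, brings the response out.

Likewise, a centrifuge speed that sediments clusters of the enzyme CaMKII's alpha form misses most beta clusters, which are probably smaller or less compact. Ultracentrifugation recovers them. Each customary setting lies below what the second target needs.

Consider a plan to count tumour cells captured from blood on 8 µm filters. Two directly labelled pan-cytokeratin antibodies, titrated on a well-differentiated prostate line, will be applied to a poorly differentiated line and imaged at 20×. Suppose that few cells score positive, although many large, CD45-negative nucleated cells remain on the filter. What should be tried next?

Conditions inherited from a good responder can reduce a poorer one to background. The second line resembles the long vessel: it may have cytokeratin, yet be declared negative or poorly captured.

In microwells, direct pools can miss roughly 90% of weakly expressing cells, so adding clones for coverage is no assurance of brightness. Test for the same problem on filters by amplifying the readout, as the harder spin does. Stain matched filters with unlabelled mouse IgG1 primaries at 5 µg/mL, then a bright IgG1-specific secondary at 10 µg/mL, using an IgG2a CD45 antibody. If cytokeratin is merely scarce, the large cells should appear, while unspiked and no-primary filters stay negative.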